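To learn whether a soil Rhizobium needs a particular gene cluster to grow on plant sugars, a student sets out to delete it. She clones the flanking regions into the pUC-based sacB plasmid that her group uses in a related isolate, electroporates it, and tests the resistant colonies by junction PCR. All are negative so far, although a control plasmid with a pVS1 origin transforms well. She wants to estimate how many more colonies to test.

Most people would first screen more colonies, but consider how an integrant arises. If N cells hold the donor for g generations, with a small crossover probability r per generation, the expected number of events is about N × g × r.

A non-replicating donor keeps both N and g small. Where r is also low, the plates may contain no integrant at all. Screening and sucrose act afterward and change none of these terms.

Replication should raise N and g, so move the 1 kb arms onto pVS1. Free plasmid now confers resistance too, so replacement needs its own signature. Place FRT-flanked spectinomycin resistance and sfGFP between the arms, and sacB and eforRed outside them. Cells retaining the backbone show both colors, whereas replacements show only green.

Backbone loss requires cell division, so grow transformants overnight in broth without antibiotics before plating on minimal medium with spectinomycin and 10% sucrose. Restreak green-only colonies, verify them with primers beyond both arms, and remove the cassette with Flp, leaving one scar.

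Because r is unknown, this argument promises no yield. Check it with a pilot plating.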